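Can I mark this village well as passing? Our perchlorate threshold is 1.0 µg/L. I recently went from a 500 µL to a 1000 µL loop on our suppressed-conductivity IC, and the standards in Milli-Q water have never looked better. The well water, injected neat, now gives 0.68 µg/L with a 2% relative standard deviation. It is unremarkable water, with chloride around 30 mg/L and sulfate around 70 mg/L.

Not yet. Even unremarkable water puts an anion tail under perchlorate, and doubling the loop worsens the distortion while making clean standards look better. Near your threshold you could lose up to about half, with lower levels suffering most.

Results vary from lab to lab, so test yours. Add 1.0 µg/L to similar perchlorate-free water and run both loops. Recovery is its area over the equal Milli-Q standard's area. Your estimate is 0.68 divided by the 1000 µL recovery. Below 68% recovery, report a probable exceedance and confirm by mass spectrometry.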